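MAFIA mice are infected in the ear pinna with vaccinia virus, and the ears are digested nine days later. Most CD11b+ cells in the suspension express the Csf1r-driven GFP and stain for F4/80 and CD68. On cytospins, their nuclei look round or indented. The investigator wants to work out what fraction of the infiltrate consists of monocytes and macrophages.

Begin with what generates a positive count. Divide the CD11b+ cells into conventional monocytes/macrophages (fraction M), Ly6G+ cells (G) and others (O), so that M + G + O = 1. If these groups meet all four criteria with probabilities a, b and c, the observed fraction is:

P = aM + bG + cO

Reading P as M assumes that only the first term matters. In infected skin, however, Ly6G+ cells that probably do not derive from monocytes can be GFP+, F4/80+, CD68+ and mononuclear together. When b approaches a, exchanging macrophages for these cells barely changes P.

Nor does day nine imply that G is small. These cells can follow monocytes into the tissue and outnumber them in the second week. G must therefore be measured, giving:

M = 1 − G − O, and hence M ≤ 1 − G

If G were 0.6, for example, M could be at most 0.4. This is a ceiling because O includes eosinophils and dendritic cells. The procedure follows directly.

1. Add Ly6C and Ly6G antibodies, choosing clone 1A8 for Ly6G because Gr-1 binds both antigens.
2. Gate CD11b+ singlets negative for CD19, CD90 and NK1.1.
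3. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells and calculate the ceiling. Then read GFP, F4/80 and CD68 within each against fluorescence-minus-one controls.
4. Examine separate CX3CR1-GFP mice, where absent signal argues against monocyte origin. Surface CD115 is unreliable in these digests.
5. Repeat from the first days into week two, since G changes.
6. Recount both subsets after any clodronate or MAFIA depletion, which can reduce both, and compare with anti-Ly6G and isotype treatments.

Evidence for a high b rests mainly on one viral skin model, and the concern disappears if your measured G is small. Until then, P describes only CD11b+ myeloid cells with those four features.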